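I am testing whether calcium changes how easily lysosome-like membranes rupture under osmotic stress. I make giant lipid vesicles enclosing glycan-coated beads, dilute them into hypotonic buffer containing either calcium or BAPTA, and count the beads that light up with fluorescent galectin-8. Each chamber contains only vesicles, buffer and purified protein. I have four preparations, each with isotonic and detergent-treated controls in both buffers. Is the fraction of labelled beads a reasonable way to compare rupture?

It is, and you can analyse the data as planned. The concern with galectin-8 and BAPTA arises in living cells, where recruitment to damaged compartments can depend on local Ca²⁺ signals. There, chelation can hide continuing damage, and galectin-3 is the safer basis for comparison. Your chambers contain purified protein binding directly to accessible glycans, and that binding needs no Ca²⁺.

Set a single positivity threshold using the isotonic and detergent-treated controls, which show you enclosed and fully exposed beads. For each preparation and buffer, divide the number of labelled beads by the total number of beads. Subtract the isotonic fraction from the hypotonic fraction to account for beads that were exposed before the stress. Compare the corrected fractions between calcium and BAPTA, paired across your four preparations.

Provided that the buffers are matched for pH and osmolarity, a lower value means that fewer vesicles opened enough to admit the protein. You do not need a second galectin to draw that conclusion.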